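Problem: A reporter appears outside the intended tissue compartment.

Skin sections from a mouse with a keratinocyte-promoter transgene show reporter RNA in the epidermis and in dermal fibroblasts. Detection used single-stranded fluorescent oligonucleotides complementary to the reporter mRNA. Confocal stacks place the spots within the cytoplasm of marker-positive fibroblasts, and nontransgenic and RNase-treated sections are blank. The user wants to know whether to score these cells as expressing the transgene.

Explanation: Spots form where probes pair with complementary RNA, so the probes determine which strand is seen. Ordinary RT-qPCR lacks that selectivity because standard cDNA can represent both strands. This may be why Ova amplifies from dendritic cells and other thymic antigen-presenting subsets in RIP-mOVA mice, but only from mature medullary epithelium in RIP-OVAhi. Unexpected positives of that kind need their orientation resolved in the line concerned.

In this case, the probes are single-stranded and complementary to the message. They cannot pair with its antisense counterpart, so the fibroblast signal already represents sense RNA. The blank controls and cytoplasmic location support the straightforward reading.

Action: Score the sections normally. Outline cells using their markers, count spots per cell, set the threshold from nontransgenic skin, and report the positive fraction for each cell type. No strand-specific reverse transcription is needed. Record that this line expresses reporter RNA in fibroblasts as well as keratinocytes. The promoter's reputation and earlier functional results do not override a direct observation of sense transcript in those cells.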